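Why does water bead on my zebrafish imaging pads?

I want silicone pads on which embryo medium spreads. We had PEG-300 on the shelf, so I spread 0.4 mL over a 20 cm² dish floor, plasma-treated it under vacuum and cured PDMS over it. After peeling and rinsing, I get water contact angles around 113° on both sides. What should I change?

Most people would turn up the plasma power, but check the liquid depth first. Yours is 200 μm. Plasma makes a wrinkled skin that probably needs its troughs resting on the dish floor to carry PDMS. With PEG-400, the working depth is 20–30 μm, and above roughly 50 μm you should expect to peel off bare silicone.

Activate an empty dish with Ar/O2 plasma and weigh it. Flood it with 2 g of PEG, then let it drain under vacuum for about an hour, tilted 35° with its mouth downward. Weigh it again. Depth in micrometres is 10,000 times the retained grams, divided by the product of density in g/cm³ and floor area in cm². For your dish, about 55 mg gives 25 μm. Now apply plasma, and cast if the skin is matte all over.

Those depths are not established for PEG-300. Vary the draining time to make a series starting below half the skin's peak-to-valley wrinkle height, and measure angles at several spots on each rinsed pad.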